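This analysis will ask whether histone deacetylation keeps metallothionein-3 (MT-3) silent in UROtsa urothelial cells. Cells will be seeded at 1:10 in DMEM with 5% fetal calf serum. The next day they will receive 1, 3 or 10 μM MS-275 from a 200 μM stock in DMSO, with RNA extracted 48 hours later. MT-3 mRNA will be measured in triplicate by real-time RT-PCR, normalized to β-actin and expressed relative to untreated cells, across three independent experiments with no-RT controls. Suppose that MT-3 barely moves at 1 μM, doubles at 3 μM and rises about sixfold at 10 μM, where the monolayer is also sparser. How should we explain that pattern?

We could not attribute that pattern to histone deacetylase inhibition, because the solvent rises with the drug and reaches a damaging concentration. The result would show only that MS-275 and DMSO together raise MT-3 mRNA relative to β-actin.

DMSO is usually a minor concern at about 0.1%, but our stock is very dilute. Reaching 1, 3 and 10 μM from 200 μM requires dilutions of 1:200, about 1:67 and 1:20, giving 0.5%, 1.5% and 5% DMSO. The untreated cells receive none. At 1.5%, DMSO can alter gene expression and differentiation, and 5% for 48 hours is likely to arrest or kill many cells. MT-3 therefore rises just where the solvent becomes a plausible cause.

The sparser monolayer does not separate the explanations, since MS-275 also slows growth. Stress could also lower β-actin mRNA and inflate the ratio. Replicates and no-RT controls would establish that the signal is reproducible and comes from RNA, but every repeat would carry the same solvent gradient. MS-275 may well induce MT-3, but these data could not tell us how much of the rise it caused.

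We will therefore make a 10 mM stock and bring every well, including a vehicle control, to 0.1% DMSO. We will measure viability, check β-actin against a second reference gene and confirm increased histone acetylation by western blot. If the original series has already been run, testing 0.5%, 1.5% and 5% DMSO alone will show whether solvent can reproduce it.

A dose-dependent rise over matched vehicle in viable cells would support a role for deacetylation in keeping MT-3 silent, and increased acetylation at its promoter by ChIP would support a direct effect. If the rise disappears, the original pattern most likely depended on the DMSO.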